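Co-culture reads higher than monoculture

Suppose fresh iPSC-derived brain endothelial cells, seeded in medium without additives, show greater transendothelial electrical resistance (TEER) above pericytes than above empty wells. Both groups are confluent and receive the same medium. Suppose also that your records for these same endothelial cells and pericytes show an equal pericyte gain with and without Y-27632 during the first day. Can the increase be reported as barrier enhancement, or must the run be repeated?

An increase of this kind needs a second look when the only evidence comes from cultures seeded without ROCK inhibitor. Fresh cells can then fall to about half their attainable peak TEER, and pericytes can close the gap while offering no detectable advantage over a monoculture given 10 µM Y-27632 for 24 hours. The sign of that problem is a gain that goes away when the inhibitor is used.

Your records already answer the question. With these cells, the gain is just as large after inhibitor treatment, so it does not rely on a control weakened by leaving the drug out. Repeating the run for that reason would add little.

Analyse the readings in the normal way. Subtract the resistance of a blank coated insert, multiply by membrane area, and compare co-cultures with monocultures from the same pool on matching days. State the seeding medium in your methods, and mention that the effect holds under both plating conditions. Keep the run and report the increase as barrier enhancement by pericytes.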